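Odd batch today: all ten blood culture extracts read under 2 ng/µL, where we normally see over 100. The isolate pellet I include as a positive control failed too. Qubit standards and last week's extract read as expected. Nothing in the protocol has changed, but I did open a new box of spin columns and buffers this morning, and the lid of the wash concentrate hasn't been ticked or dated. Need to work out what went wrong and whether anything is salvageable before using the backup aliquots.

Most likely the ethanol was never added to the new wash concentrate, so the DNA washed off the columns. The failed isolate control points to the extraction, and the Qubit checks clear the measurement. Less likely are a wrong or precipitated lysis or binding buffer, or faulty columns.

1. I'll keep all columns, lysates and flow-throughs still on the bench, and set the suspect bottle aside.
2. I'll compare its level with an unopened one and weigh 1 mL. Wash made up with ethanol should be clearly under 1 g, whereas aqueous concentrate will be about 1 g or more.
3. I'll make up a fresh bottle with the stated volume of 96 to 100% ethanol, then extract isolate pellets with suspect and fresh wash side by side. If only the fresh wash works, that settles it. If both fail, I'll swap the columns and other buffers against a known good lot.
4. Any separately saved wash flow-through may hold the DNA, so I can try rebinding it to a new column with binding buffer and ethanol. Re-eluting the old columns will probably give little, and the eluates are worth keeping only for PCR.

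If the washes went into shared waste, that DNA is gone. I'll use the backups once a control extracts normally, starting with just one, and tick and date the new bottle.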